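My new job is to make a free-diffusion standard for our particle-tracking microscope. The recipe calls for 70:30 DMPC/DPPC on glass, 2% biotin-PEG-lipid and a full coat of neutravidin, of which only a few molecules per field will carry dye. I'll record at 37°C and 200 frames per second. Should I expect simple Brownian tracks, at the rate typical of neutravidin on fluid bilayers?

Crossing tracks would be most people's worry, but with so few labelled molecules they will hardly ever meet.

What bothers me is that the standard's ideal behaviour is inferred from one ingredient, used not far above its melting range. Finished assemblies needn't share their ingredients' transition temperatures, and with little margin that difference can decide the phase.

These lipids should finish melting around 31°C, yet neutravidin binding produces nanodomains at 37°C, apparently gel, for reasons unknown. The unlabelled protein counts as much as the labelled. So I expect long-range diffusion roughly 15% slower than on a fully fluid bilayer, and possibly non-Brownian motion over short distances. I could easily blame either on the microscope and "correct" a sound instrument.

Before trusting the standard, I need to examine it with its coat on. A uniform glow and complete bleach recovery won't do, because both survive such domains. I'll take 3 µm atomic force micrographs at 37°C before and an hour after adding neutravidin. I'll also measure diffusion by photobleaching at 70%, 80%, 90% and 100% DMPC, holding glass, anchor fraction and loading constant. The standard will be a composition well inside the diffusion plateau that also stays free of domains after coating.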